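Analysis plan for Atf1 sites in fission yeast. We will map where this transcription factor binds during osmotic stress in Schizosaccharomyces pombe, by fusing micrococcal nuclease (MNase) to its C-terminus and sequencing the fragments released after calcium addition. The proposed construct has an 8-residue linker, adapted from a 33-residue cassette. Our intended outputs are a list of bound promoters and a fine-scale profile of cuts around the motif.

The reads arise from cuts made by the activated fusion, mixed with background cleavage, so an inactive construct could make bound promoters look vacant. In budding yeast, laboratory experience indicates that shortening a linker to 8 residues can abolish detectable cutting by some fusions. This is untested for our organism, and we will therefore settle the construct before sequencing.

**Strains.** Our default will be MNase residues 83–231 on the 33-residue linker, retaining the triple FLAG tag. We will also make the short fusion and a strain expressing free nuclear MNase at least as highly as Atf1. All will be sequence-verified.

**Cleavage.** As starting conditions, we will permeabilise stressed cells in 0.1% digitonin for 5 minutes at 30°C and add 2 mM calcium chloride. Aliquots will be stopped with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.

**Decision rule.** DNA from all three strains, taken before and 2.5 minutes after calcium, will be compared on a gel. A fusion passes if it smears more than free MNase. If both pass, either may be sequenced, and if one passes, we will use that one. If neither passes, we will check expression, permeabilisation and longer digestion, then try an N-terminal fusion. Structural predictions of distance to DNA will play no part in this choice.

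**Sampling.** We will run a short time course beside the control, including 30–40 seconds, the interval that suits strong sites of abundant budding yeast factors. Small fragments will be selected and sequenced.

**Quantification.** End counts at each base will be multiplied by genome size divided by mapped fragments, and identically normalised control counts subtracted. Profiles will be averaged over 100 bp windows centred on oriented motifs.

**Reporting.** We will describe short-linker cuts as tighter only if sequenced profiles of both fusions show it. Should the gel comparison be unavailable, we will map Atf1 with the 33-residue fusion.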